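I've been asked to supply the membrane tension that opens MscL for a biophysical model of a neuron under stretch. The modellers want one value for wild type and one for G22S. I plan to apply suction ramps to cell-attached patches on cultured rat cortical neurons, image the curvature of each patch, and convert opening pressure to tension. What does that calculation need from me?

These patches sit on intact cells, so "opening pressure" could mean two things. Partial responses, bursts of small currents, start at nearly the same suction in both variants, probably reflecting the cell's mechanics. Full responses are larger, quieter and shut sharply on release, and G22S reaches them roughly 50 mmHg sooner. If I take first ramps or averages, I could hand over two misleadingly similar tensions. I'll sort sweeps by waveform and put only full thresholds into T = Pr/2, where P is pressure and r is the patch's radius of curvature.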